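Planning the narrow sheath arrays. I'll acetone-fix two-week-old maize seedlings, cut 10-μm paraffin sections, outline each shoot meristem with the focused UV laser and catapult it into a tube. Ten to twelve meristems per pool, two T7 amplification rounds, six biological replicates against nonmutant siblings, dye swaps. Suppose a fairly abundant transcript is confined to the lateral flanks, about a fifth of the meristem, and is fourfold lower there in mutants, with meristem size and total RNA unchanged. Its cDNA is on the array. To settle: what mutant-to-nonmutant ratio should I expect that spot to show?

The first question is whether pooling the flanks with the rest of the meristem dilutes the difference. Because the transcript is confined to the flanks, the other four fifths contribute none of it. Its concentration falls fivefold in both genotypes, leaving a ratio of (0.2 × 0.25)/(0.2 × 1), or 0.25. Dilution would matter only if it brought the signal close to background.

The ultraviolet laser deserves attention because it damages RNA along the outline, just where the flanks lie. However, a focused cut and its damaged margin are roughly one to a few micrometres wide, whereas a domain occupying a fifth of a meristem some 100–200 μm across should be roughly tens of micrometres deep. The tissue is fixed and dry, so it cannot mount a wound response, and the cut can run just outside the free surface. With meristems of equal size, any loss should also be similar in both genotypes. Even losing half the flank RNA would preserve the ratio, and the likely loss is much smaller than the near-complete removal needed to hide an abundant transcript.

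The remaining handling mainly affects yield and length. Acetone precipitates without cross-linking, warm paraffin and section handling fragment some RNA, and two T7 rounds favour 3′ ends. These act on the same sequence in both samples and largely cancel, while the dye swaps address labelling bias. Background and cross-hybridisation do not cancel in the same way. As a rough illustration, residual signal equal to a tenth of the nonmutant's specific signal would give 0.35/1.1, or about 0.32.

The spot should therefore show a mutant-to-nonmutant ratio near 0.25, or about −2 on a log2 scale. Ordinary array compression may raise this to roughly 0.3–0.4, but the transcript should still appear clearly reduced.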